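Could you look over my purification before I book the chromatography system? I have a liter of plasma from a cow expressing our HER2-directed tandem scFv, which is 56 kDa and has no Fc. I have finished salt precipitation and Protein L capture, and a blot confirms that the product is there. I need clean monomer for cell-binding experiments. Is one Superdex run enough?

I would add Protein G first. Whatever the supplier's chart says, your eluate may contain cow IgG, along with albumin–product complexes and kappa chains. Load it in PBS at pH 7.2 and save the flow-through, since having no Fc should let your protein pass while IgG is trapped. Assay both before and after, as this has little testing beyond one construct. Then run Superdex and discard the early shoulder, where albumin concentrates. The 50 kDa kappa species follows monomer, so choose your pool from silver-stained, nonreducing 8% gels, however tidy the peak looks.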